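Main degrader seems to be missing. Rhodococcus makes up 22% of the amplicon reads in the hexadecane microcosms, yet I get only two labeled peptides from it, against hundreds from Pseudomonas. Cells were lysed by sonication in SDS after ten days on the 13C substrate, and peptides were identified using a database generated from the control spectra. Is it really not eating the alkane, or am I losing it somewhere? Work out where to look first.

You're probably losing it, and I'd suspect extraction first. Rhodococcus has a tough mycolic acid envelope that survives sonication in SDS far better than Pseudomonas does. Poor lysis would also keep it out of your control-derived database.

Start by counting all Rhodococcus peptides, labeled or not, in both controls and 13C samples. Include assignments at family or order level.

If they're scarce in both, re-extract both sets by bead beating in SDS with 0.1 mm beads, about five 45-second rounds with cooling, then heat at 95 °C for ten minutes and rebuild the database. Collect the oil layer and wall film too, because Rhodococcus clings to hexadecane and can be discarded with the supernatant. If your controls lacked hexadecane, it may simply have been rare there, so add Rhodococcus genomes to the search or run a 12C-hexadecane control.

If they're plentiful in controls but vanish in the 13C samples, suspect nearly complete labeling, which leaves no light peptide to identify. Transfer control identifications by retention time and look for heavy envelopes, or repeat with earlier sampling or about 10% labeled substrate.

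If they're plentiful and unlabeled in the 13C samples, it probably isn't assimilating much alkane, as amplicon abundance doesn't establish activity. Should the counts remain ambiguous, spike a sample with cultured Rhodococcus to measure recovery.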